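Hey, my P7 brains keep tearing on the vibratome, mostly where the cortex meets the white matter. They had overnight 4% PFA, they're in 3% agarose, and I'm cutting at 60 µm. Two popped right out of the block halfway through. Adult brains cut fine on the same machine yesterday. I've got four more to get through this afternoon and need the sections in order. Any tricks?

My best bet is that the agarose isn't holding the brains, so they shift and the blade pulls the cortex off the soft, barely myelinated white matter. Two popping out points that way, and yesterday's adults make a machine fault unlikely. Re-embed one and try it before committing the other three.

1. Fix the grip first. Blot the brain gently until no liquid film remains, then swirl it in 4% low-melting agarose at about 37 to 40 °C for a minute before embedding. Let it set fully on ice for 15 to 20 minutes. Trim to a short, broad block with 2 to 3 mm around the tissue, and glue it to a dry plate.
2. Cut more gently. Use a new blade, ice-cold PBS, an advance of about 0.1 to 0.2 mm/s and an amplitude near 1 mm. Go to 80 or 100 µm if your analysis allows, as that often makes the biggest difference at P7.
3. Remove any loose meninges that come away easily, since they catch on the blade and drag the cortex. If tears persist in the same place, rotate the block 90 degrees so that the blade crosses that boundary differently.

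Watch the first few cuts. A gap or wobble between brain and agarose means poor embedding, while a strand trailing from the blade means meninges. If the brain stays put but is mushy or pink inside, it's underfixed and needs another night in PFA at 4 °C, provided your antigens tolerate it.

To keep the order, move each section into its own well of PBS with a wide-bore pipette or soft brush, and leave an empty well for any you lose. Nick one hemisphere beforehand to mark the side. The two that popped out can be re-embedded, cut face up.

If the test brain still tears, save the rest. Sink them in 30% sucrose for a day or two, then cut them frozen on a sliding microtome or cryostat.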